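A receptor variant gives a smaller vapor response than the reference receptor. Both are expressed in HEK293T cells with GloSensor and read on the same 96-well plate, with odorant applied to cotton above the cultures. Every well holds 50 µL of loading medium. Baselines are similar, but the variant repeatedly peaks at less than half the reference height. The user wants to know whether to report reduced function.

A weak peak can be misleading when some cultures sit under less medium than others, since a thin layer depresses the response even though vapor crosses it sooner. Here both receptors were read under 50 µL, so that explanation does not apply. Keep the plate setup and proceed with a standard receptor comparison.

1. Subtract the background. At each time point, take the mean of the unstimulated wells for each construct from its stimulated wells, then find each peak.

2. Review the delivery controls. Cells without receptor should show little response to odorant. Forskolin placed on the cotton should do nothing, because it is nonvolatile and can reach the cells only if liquid does.

3. Confirm that both cultures can report cAMP. Add forskolin straight into parallel wells at an equal final concentration. Comparable responses argue against a general difference in cell health or reporter expression.

4. Calculate relative activity within each plate as 100 × the variant's corrected peak / the reference's corrected peak. Average replicate wells first, then summarize at least three independent transfections with a measure of their spread.

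5. Run an odorant dilution series if you need to distinguish a shift in sensitivity from a lower maximum. State concentrations as those applied to the cotton, since the concentration at the cells is unknown.

6. Measure surface expression if you want to explain the difference. A variant that reaches the membrane poorly can give a small response even when it binds odorant normally.

If the controls behave and the difference holds across transfections, report that the variant has a reduced response to this odorant under these conditions. There is no need to optimize the amount of medium before drawing that conclusion.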